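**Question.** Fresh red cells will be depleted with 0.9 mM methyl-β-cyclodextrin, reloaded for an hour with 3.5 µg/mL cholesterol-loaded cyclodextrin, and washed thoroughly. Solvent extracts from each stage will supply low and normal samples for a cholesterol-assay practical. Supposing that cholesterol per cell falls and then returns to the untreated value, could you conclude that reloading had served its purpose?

**Model answer.** One measurement is certifying a restoration, which is risky when the intended use demands more than was measured. Vesicles given the enzyme ETF:QO after assembly, for instance, transfer electrons yet make ATP poorly. Likewise, reloaded red cells can have normal cholesterol content while lacking rim domains and filtering badly, so deformability work needs live imaging of domain number and position.

These cells, however, are wanted only as extracts. Their rim domains may well be missing, but solvent destroys that organization in every sample anyway. The practical depends on the amount of cholesterol, which is exactly what was measured. Conclude that reloading succeeded, and aliquot the extracts for the class.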